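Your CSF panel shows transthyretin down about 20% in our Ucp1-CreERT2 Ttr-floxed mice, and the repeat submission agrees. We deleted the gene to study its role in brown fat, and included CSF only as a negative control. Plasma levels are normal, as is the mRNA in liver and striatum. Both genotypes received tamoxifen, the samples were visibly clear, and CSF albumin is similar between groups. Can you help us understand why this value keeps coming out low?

The likeliest explanation is that your Cre is deleting Ttr in the choroid plexus, where Ucp1-CreERT2 can recombine in a small fraction of cells. The plexus makes most CSF transthyretin, so normal plasma, liver and striatum don't exclude this. Whether enough cells lose Ttr to explain your drop needs checking. Clear samples and matched albumin argue against blood contamination or barrier differences.

Dissect choroid plexus from both genotypes and run recombination PCR and Ttr qPCR, with brown fat as a positive control. A 20% loss is easy to miss by qPCR, so also look for Ttr-negative epithelial cells by in situ hybridization against the deleted exon.

If recombination is absent, test tamoxifen-treated Cre-only mice and confirm the decrease by ELISA in new animals. If it is present, consider local 4-hydroxytamoxifen or Cre-expressing AAV in brown fat, checking that the plexus is spared. Either way, name this site when reporting specificity, and survey a tdTomato reporter cross for other small sites before attributing a whole-body phenotype to brown fat.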